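Dim CCR7 staining can mean masked receptor

When comparing freshly isolated T cells by flow cytometry, it is unsafe to infer downregulation, internalization or a shift toward effector cells from dimmer CCR7 staining alone. In inflamed mouse lymph nodes supplied with extra CCL19 by transferred cells, CD4+ and CD8+ T cells stain less for CCR7, and a short acid wash largely removes the difference from controls.

Before concluding that groups differ in expression, split each sample into untreated and acid-washed aliquots. Wash briefly in 0.2 M acetic acid with NaCl. The salt is given as 0.5 mM for this method, but 0.5 M is conventional, so confirm it against an established stripping protocol. Time and temperature are untuned, so try 15–60 seconds on ice first, then return the cells to neutral buffer. Block Fc receptors for 10 minutes at room temperature, and stain for CD4, CD8 and CCR7 with isotype controls. Compare the percentage of CCR7-positive cells between groups, with and without washing.

The wash works because CCL19 occupies surface CCR7 and masks it from the antibody, and low pH releases bound ligand. CCL19 also internalizes CCR7, so receptor recycling during handling could contribute to the recovered signal. Where knockouts are available, removing the suspected ligand source is a workable way to confirm that the ligand is responsible, whether it masks or internalizes the receptor.

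Results differ between labs, so check the effect on your own cells by giving the untreated aliquots a neutral mock wash with otherwise identical handling. Report masking when acid, but not the mock wash, raises the dim group's staining toward the control group's, and shorten the wash if it lowers the control group's staining.

This masking occurs with antibody clone 4B12 in reactive lymph nodes of female C57BL/6J mice with experimental autoimmune encephalomyelitis, after transfer of CpG-activated pro-B cells. Other clones, other receptors, human cells, spinal cord T cells and inflamed nodes without cell transfer are untested, so treat masking there as possible but unproven. The wash's effects on viability, cell recovery and other markers are also unknown. Unwashed staining remains informative, because it distinguishes mice with and without the added CCL19 source, but it is not a measure of receptor abundance.

By default, stain paired aliquots with and without a brief acid wash, and report both before calling a CCR7 difference a change in expression.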